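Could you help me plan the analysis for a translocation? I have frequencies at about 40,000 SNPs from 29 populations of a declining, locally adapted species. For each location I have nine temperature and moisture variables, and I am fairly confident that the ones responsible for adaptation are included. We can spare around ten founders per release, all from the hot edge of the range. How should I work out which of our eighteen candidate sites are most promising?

I would calculate a geometric genomic offset from nine separate latent factor mixed models. It is tempting to fit just one, but your variables are almost certainly correlated, and 29 populations will not resolve their individual contributions well. The estimation noise can erase everything genomics adds over environmental distance. Counting overlapping effects twice is likely to do less damage.

First, standardize your variables and carry that transformation over to the candidates. Pick the factor number from a PCA of the frequencies, and keep your full filtered SNP set.

Then run LEA's `lfmm2` with `effect.sizes=TRUE`, supplying a single variable each time. Collect the nine effect vectors into the columns of B. A site's offset is dᵀBᵀBd divided by the SNP count, where d lists its nine differences from your source. Prioritize small offsets.

This recommendation still awaits testing in the wild, so see whether squared Euclidean distance and a fit on leading environmental principal components favor the same sites, including when individual populations are excluded. Be most cautious where they disagree.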